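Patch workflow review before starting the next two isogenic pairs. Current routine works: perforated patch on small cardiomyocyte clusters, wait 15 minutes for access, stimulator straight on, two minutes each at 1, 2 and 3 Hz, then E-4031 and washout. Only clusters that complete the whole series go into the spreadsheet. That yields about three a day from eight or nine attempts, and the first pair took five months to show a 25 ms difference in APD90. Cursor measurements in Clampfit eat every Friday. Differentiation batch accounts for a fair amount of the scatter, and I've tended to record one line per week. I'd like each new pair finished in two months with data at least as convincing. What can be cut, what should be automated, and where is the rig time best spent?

Record both lines on the same day from parallel differentiations, alternating and blinded. One line per week confounds genotype with batch and day, so this is your best gain.

Prespecify spontaneous and 1 Hz APD90 as endpoints, correcting for two tests, and keep every cluster that passes quality checks at those stages. Requiring the full series wastes data and may exclude the longest APDs, which struggle at 2 to 3 Hz. Reanalyse your discarded recordings first to see what you'd recover.

Drop washout, since E-4031 reverses poorly, and reserve the drug and faster rates for a preplanned subset. Check in old traces when APD settles, as 60 seconds may suffice. Start once access is stable, and record one to two minutes of spontaneous activity without holding current before pacing. Pacing may hide an APD difference, particularly with hERG gating variants, probably because stimulated beats start before the lines' late diastolic voltages diverge.

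Program the stimulus sequence in Clampex and script the measurements with pyABF, averaging the last ten stable beats per condition. Include take-off potential, upstroke velocity and cycle length to help distinguish that effect from slower beating. Validate against your cursor values, then just review overlays on Fridays.

Spend rig time on more batches. I'd plan four or five per pair, with six to eight clusters per line each, checking that against the first pair's variance and including batch in a mixed model. At six usable clusters daily, that's roughly 8 to 14 rig days, so start staggered differentiations now.

If yield stays low, move the rate and drug series to paced monolayers with FluoVolt, keeping patch for the two main endpoints.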